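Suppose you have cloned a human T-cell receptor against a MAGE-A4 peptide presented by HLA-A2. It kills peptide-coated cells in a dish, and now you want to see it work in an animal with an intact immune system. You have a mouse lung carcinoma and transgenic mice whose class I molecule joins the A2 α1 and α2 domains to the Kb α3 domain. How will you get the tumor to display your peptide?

Many of you will propose expressing the whole antigen, but mouse cells may process or load the epitope poorly. Others will tether peptide, β2m and heavy chain into a single-chain trimer, choosing mouse β2m and the usual Y84A or disulfide trap. Here is the thing to remember: in this chimera, either version can leave a proven receptor completely unresponsive. Attaching a peptide does not ensure that a T cell sees it.

So make three choices together. Use human β2m even in a mouse cell, leave tyrosine 84 alone, and change histidine 74 of the mature heavy chain to leucine. The chain runs from the human β2m leader through epitope, first linker, mature β2m and second linker to the anchored heavy chain. The linkers contain only glycine and serine and are 15 and 20 residues long, respectively.

Which choice does the work? We don't know, because their effects have not been separated. Nor can we assume every epitope will behave. Stain for human β2m, then demand killing and cytokine release above an irrelevant-peptide trimer, with pulsed cells as your positive control.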